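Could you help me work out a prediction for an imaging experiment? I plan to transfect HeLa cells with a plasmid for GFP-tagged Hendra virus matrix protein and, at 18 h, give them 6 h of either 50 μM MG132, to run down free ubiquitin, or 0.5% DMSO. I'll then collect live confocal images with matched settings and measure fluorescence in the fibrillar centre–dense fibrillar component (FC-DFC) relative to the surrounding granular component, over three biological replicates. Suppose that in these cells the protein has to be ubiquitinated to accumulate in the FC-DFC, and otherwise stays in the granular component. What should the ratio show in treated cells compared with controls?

Let's start with what MG132 does to the ubiquitin pool. Blocking the proteasome traps ubiquitin in undegraded conjugates, so free ubiquitin falls and regulatory ubiquitination becomes harder to sustain. On our assumption, unmodified matrix protein then stays in the granular component.

We should ask about protein that has already reached the FC-DFC by 18 h. To hide the effect, it would have to remain there for most of the six hours. But deubiquitinases keep working, nucleolar proteins generally exchange within seconds to minutes, and new matrix protein is still being made. Some residual signal is plausible, but a wholly frozen pool is unlikely.

We also need to consider that MG132 stresses cells, stabilises proteins and can reorganise nucleoli. To reverse our prediction, those effects would have to drive matrix protein into the FC-DFC despite the loss of the modification it needs, which is unlikely. They could contribute to a decrease, though, so a fibrillarin or UBF marker is useful for confirming that the compartment persists and for locating it once the green puncta fade.

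We therefore expect a lower FC-DFC to granular component ratio with MG132 than with DMSO. Controls should show bright puncta and a ratio above one, while treated cells should show more diffuse nucleolar fluorescence and a ratio falling towards one, or below it if the protein is actually excluded. That result would fit the ubiquitination requirement, although the drug alone would not prove that matrix protein itself is the relevant substrate.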